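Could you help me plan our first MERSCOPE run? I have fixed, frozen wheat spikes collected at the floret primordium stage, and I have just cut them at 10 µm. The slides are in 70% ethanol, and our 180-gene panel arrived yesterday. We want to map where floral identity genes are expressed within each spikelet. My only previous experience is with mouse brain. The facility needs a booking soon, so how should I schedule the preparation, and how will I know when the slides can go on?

Your data will come from fluorescent spots, imaged over successive rounds and decoded into transcripts. Clearing removes proteins and lipids that add background. Wheat, however, can stay visible after days of clearing and still decode well, probably because its cell walls survive protease and detergent. If you wait for transparency as you did with brain, you could reject every usable slide. Clear for a set time and let fluorescence decide.

1. Mount spare sections now, since adhesion, RNA integrity and transcript capture vary between replicates.
2. Before hybridizing, photograph the autofluorescence at 10× in the DAPI channel and record the illumination settings.
3. Photobleach in 70% ethanol for 3–8 hours. Photograph again at those settings, and use the longer times if the background stays bright.
4. Hybridize, embed in gel, and incubate in clearing buffer with proteinase K at 47 °C for one day.
5. Move to clearing buffer without enzyme at 37 °C for one to four days. Book the instrument within this window. Visible tissue is no reason to digest again.
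6. On the day, recheck autofluorescence before staining, and bleach for another 3 hours if it is high.
7. Stain with DAPI and PolyT, and confirm the staining under the microscope.
8. Load once digestion is complete, the background has dropped and the nuclei stand out, even if you can still see the spikes.

After decoding, check that known markers lie in the expected tissues. Rough guides for a panel of about 200 genes are 80–150 transcripts per filtered cell, around 0.3% blank barcodes, and a Spearman correlation of 0.6–0.7 with bulk RNA-seq of matching regions. These depend on the panel.

The timings rest on limited experience and may not be optimal. There is also no established autofluorescence cutoff, so keep your photographs and calibrate against your first runs.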